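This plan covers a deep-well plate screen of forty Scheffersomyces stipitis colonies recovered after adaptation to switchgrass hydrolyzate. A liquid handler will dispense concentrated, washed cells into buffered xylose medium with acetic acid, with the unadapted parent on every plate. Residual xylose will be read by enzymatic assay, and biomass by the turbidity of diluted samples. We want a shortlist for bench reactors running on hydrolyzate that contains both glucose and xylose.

Xylose loss in a heavily inoculated well reflects both how soon cells induce the pathway and how fast it then runs. Adaptation may improve only the first, which xylose-grown starters would conceal. Each colony and the parent will therefore have glucose and xylose starters, harvested with sugar remaining. Scores will equal xylose lost / (hours × mean biomass), from dispensing to one reading before any well is depleted. We will rank each starter set separately against the parent to see whether the order reverses. Glucose-grown scores will settle disagreements, since cells in our reactors will use glucose first.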